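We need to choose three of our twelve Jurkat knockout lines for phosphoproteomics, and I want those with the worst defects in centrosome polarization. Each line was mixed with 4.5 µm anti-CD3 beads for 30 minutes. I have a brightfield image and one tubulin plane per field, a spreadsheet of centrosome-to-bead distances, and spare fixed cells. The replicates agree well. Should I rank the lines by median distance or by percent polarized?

Hold off on either ranking. Jurkat cells can readily internalize these beads, leaving them near the centrosome without a surface synapse. A knockout that merely reduces uptake could therefore top your list in every replicate.

Uptake rates are not established, so examine your spare cells in phalloidin-stained z-stacks and count enclosed or deeply wrapped beads per line. Unless these are rare, repeat on a flat surface: settle cells carrying mouse anti-CD3 onto anti-mouse IgG-coated glass for 15 minutes at 37°C. Choose the lines whose centrosomes are least often both centered and against the glass in side views.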